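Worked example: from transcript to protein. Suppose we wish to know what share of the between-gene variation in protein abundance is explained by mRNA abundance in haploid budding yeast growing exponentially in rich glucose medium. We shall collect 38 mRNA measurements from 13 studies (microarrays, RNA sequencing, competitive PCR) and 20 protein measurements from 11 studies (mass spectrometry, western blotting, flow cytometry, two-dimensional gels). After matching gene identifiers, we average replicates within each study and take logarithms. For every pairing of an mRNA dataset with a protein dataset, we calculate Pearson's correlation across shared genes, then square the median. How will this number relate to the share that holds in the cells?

I am correlating two imperfect measurements, so I first need to ask what their errors do. With independent errors, the observed squared correlation equals the true one multiplied by the reliability of each dataset. Averaging replicates reduces random noise, but leaves each study's gene-specific biases, such as probe affinity or peptide detectability. Taking the median of many pairings merely gives me a typical weakened correlation.

Is that enough to matter? Reliabilities of 0.95 would cost only a tenth, but across these platforms I would guess roughly 0.6–0.8. At 0.7 each, a true share of 80% appears as about 39%. Using shared genes also tends to exclude scarce proteins, narrowing the range and lowering the correlation further. Errors common to mRNA and protein assays could push the other way, but such different chemistries are unlikely to share enough bias to compensate.

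So I expect the number to underestimate the cellular share substantially, perhaps giving 35–50% when the truth is nearer 70–85%, both rough estimates. I would not assign the remainder to translation or degradation. I would estimate reliabilities from agreement between independent studies using different methods, then correct for attenuation or fit a latent-variable model that allows for missing genes.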